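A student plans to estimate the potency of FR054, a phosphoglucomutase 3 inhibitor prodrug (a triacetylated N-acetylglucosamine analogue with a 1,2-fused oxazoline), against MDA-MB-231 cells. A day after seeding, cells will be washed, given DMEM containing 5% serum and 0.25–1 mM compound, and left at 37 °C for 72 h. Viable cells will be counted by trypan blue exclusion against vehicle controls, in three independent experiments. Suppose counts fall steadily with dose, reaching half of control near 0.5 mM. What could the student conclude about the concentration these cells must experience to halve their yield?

I first ask what separates treated wells from vehicle wells. They share the medium, serum and handling, so those effects largely cancel. But the dose axis records what was added at time zero, and reading it as exposure assumes that FR054 survives for three days. The vehicle wells contain no compound, so they cannot correct for its loss, and independent experiments would simply reproduce it.

The structure makes me doubt that assumption. A sugar oxazoline is an activated anomeric derivative that water opens to give ordinary N-acetyl sugar. This is fastest in acid, but it also proceeds near neutrality, and growing cells gradually acidify their medium. The acetates should slow ring opening, but serum esterases can remove them, leaving a more polar compound that enters cells less readily. Deacetylation inside the cell is intended, whereas outside it wastes the prodrug.

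How fast would the loss have to be? As a rough illustration, a 24 h half-life would leave an eighth of the dose at the end and give an average exposure of about 0.2 mM from a nominal 0.5 mM. A 6 h half-life would give about 0.06 mM. Only a half-life of several days would make the error minor, and I think that unlikely for this structure in serum at 37 °C. The breakdown products, including acetate and partly acetylated GlcNAc, might also affect growth at these doses.

I would conclude only that a single addition of about 0.5 mM halves the 72 h yield under this protocol. The sustained concentration needed is probably lower, perhaps severalfold, provided intact FR054 causes the effect. To put a number on it, the student should follow the parent compound by LC-MS in complete medium at 37 °C, with and without cells, then repeat the curve with replenishment matched to its decay. Compound aged in medium beforehand would test whether the products contribute.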